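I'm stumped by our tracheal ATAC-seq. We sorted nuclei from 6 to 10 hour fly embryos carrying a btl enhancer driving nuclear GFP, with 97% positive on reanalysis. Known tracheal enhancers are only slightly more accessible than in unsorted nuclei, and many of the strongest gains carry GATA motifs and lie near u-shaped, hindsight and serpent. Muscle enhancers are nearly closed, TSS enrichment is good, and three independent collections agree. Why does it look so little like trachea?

My best bet is that you're also sorting amnioserosa, where u-shaped, hindsight and serpent all act. Besides trachea and ventral midline, btl reporters can label amnioserosa, lateral ectoderm and endoderm, which are easily overlooked in imaging but still get sorted. Amnioserosa nuclei are polyploid, so a minority could supply much of your DNA. The 97% confirms fluorescence, but not tracheal identity.

Constructs may differ, so stain your 6 to 10 hour embryos for GFP, Trachealess and Serpent, looking at high gain for large dorsal GFP nuclei. Check midgut and hemocytes too, as the next likeliest GATA sources. If GFP is absent from all three, run non-transgenic nuclei to test for autofluorescent yolk material.

Next time, co-stain nuclei for Trachealess and sort double positives, or change enhancers, validating either in a pilot. Add DAPI, gate on 2C to 4C singlets with low scatter, and collect the larger GFP nuclei separately. The GATA peaks should largely follow them, but this gate alone won't remove labelled diploid tissues. Ageing embryos to 8 to 11 hours also gives tracheal GFP time to accumulate.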